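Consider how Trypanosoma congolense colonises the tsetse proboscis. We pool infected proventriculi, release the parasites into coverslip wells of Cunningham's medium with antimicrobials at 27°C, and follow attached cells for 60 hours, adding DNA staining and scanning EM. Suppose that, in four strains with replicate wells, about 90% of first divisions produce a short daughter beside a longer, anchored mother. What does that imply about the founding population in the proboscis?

We would infer that the founders attach and then divide asymmetrically, so that the early proboscis population contains two kinds of cell: longer, anchored mothers and their short daughters. At about 90% of first divisions in four strains, this is the usual route rather than a quirk of one isolate.

We might wonder whether glass and artificial medium provoke a division that never occurs in the fly. Replication alone cannot answer that, since all the wells share those conditions. For it to be true, however, the culture would have to redirect nearly every dividing cell into the same orderly alternative programme at its first attempt. These parasites come straight from the proventriculus, with no time for selection in culture, and are held at fly temperature in a medium designed for their insect stages. Flagellar attachment to an inert surface is also what they do on the cuticle of the proboscis. We would expect poor conditions to give stalled divisions and assorted misshapen cells with abnormal numbers of nuclei or kinetoplasts, which DNA staining and scanning EM would reveal. Asymmetric division, moreover, is a normal part of development in tsetse for the related T. brucei.

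The culture may shift the timing or exact proportions, but it is unlikely to have invented the pattern. We conclude that the colony most likely begins with attached founders that hold their place while producing a distinct, shorter cell type.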